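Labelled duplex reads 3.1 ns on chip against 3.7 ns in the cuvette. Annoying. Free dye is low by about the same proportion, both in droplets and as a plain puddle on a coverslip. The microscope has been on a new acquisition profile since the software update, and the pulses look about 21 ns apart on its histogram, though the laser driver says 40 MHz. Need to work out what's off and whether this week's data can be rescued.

The new profile's time calibration is almost certainly wrong. At 40 MHz, pulses are 25 ns apart, and 21/25 is 0.84, matching 3.1/3.7. The free dye puddle rules out the droplets.

I'll confirm that the sync rate really is 40 MHz, then compare the bin width and time range with the old profile. Restoring those settings should give 25 ns spacing and the right free dye lifetime. If not, the timing card needs recalibrating.

This week's data should be recoverable. I'll measure the spacing precisely, multiply the bin width by 25 over that value (about 1.19), and refit copies with the instrument response on the same corrected axis. That puts the duplex at about 3.7 ns. Free dye from each day will check the correction, and every file since the update needs checking.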